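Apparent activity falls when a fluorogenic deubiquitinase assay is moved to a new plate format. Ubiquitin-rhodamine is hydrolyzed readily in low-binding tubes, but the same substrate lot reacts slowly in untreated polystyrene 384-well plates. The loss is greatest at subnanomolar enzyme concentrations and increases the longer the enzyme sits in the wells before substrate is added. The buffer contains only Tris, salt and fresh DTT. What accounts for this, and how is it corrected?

The enzyme is most likely adsorbing to the untreated polystyrene. Small wells have a high surface-to-volume ratio, and this buffer contains nothing to compete for the surface. A limited number of binding sites removes a larger fraction of a dilute enzyme, and the loss grows with contact time.

To correct it:

1. Add 0.01% Tween 20 and 0.1 mg/mL protease-free BSA to the assay buffer and all enzyme dilutions, checking their background fluorescence.
2. Use black, nonbinding-surface plates.
3. Dilute the enzyme just before use and add it last, to wells already containing substrate.

To confirm the cause, compare the original and supplemented buffers in both plate types, holding the enzyme in the wells for 0, 15 and 30 minutes before adding substrate. With adsorption controlled, initial rates should be independent of the wait and proportional to enzyme concentration. Run a free rhodamine 110 standard curve in each condition so that optical differences are not mistaken for changes in activity.

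If BSA interferes, for example by binding test compounds, use bovine gamma globulin instead. If the enzyme tolerates Tween poorly, try 0.05% CHAPS.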